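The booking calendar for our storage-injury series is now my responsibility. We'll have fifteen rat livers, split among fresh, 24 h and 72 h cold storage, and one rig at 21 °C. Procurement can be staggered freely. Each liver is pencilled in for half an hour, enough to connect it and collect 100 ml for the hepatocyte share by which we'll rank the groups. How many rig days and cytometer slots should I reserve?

Confounding group with run day is the obvious scheduling hazard, but staggered procurement lets me spread the groups across days. Before dividing hours by livers, though, I should ask what such a short slot assumes. It treats the evidence of damage as all waiting at the exit, intact. If the most damaged specimens have lost some of that evidence, or surrender it slowly, stopping early selectively flatters them.

Half an hour buys me only the first effluent. There, 72 h livers show about an eighth of the hepatocyte share of 24 h livers. The reason might be lysis or delayed detachment, and I can't say which. My efficient calendar would put the two stored groups in the wrong order, and extra replicates would only make the error more convincing.

I have to schedule for the late release of intact hepatocytes from the worst organs, and grade from the whole recirculated volume. Each liver needs its first 100 ml diverted, then three full hours with about 400 ml circulating under unchanged pressure limits. With setup and cleaning, that's probably two livers a day, so I'll reserve eight days and fifteen cytometer slots. Each slot will follow the end of a run, allowing us to collect the mixed perfusate before flushing and have it spun at 200 g and stained within an hour.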